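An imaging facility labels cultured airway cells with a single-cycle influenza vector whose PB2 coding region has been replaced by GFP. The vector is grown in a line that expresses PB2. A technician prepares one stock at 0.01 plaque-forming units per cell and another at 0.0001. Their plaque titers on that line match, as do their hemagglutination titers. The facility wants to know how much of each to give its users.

**Do matching titers justify equal doses?**

No. The cells provide PB2, so particles missing the GFP segment can count in both assays.

**Which stock is more doubtful?**

The 0.0001 stock is. Particles infecting alone can pass on the absence, whereas co-infection restores the segment.

**What should set the dose?**

Count green cells in the users' cultures at nonsaturating doses. Support this with replicated RT-qPCR, dividing GFP copies by the mean of segments 5 and 8. The mechanism is inferred from related particles, so these checks must decide.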